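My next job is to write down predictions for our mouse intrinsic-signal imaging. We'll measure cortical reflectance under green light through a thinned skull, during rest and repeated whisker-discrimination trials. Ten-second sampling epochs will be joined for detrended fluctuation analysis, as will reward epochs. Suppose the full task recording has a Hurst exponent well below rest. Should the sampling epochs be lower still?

It's tempting to treat the epochs as a concentrated version of the task. But extracting them also changes which moments sit next to each other, and a statistic built on relations across time may register that surgery as well as the behaviour.

Task BOLD actually goes the other way: brief, phase-locked segments, once joined, generally score higher than the intact run and close to segmented rest. Perhaps splicing disturbs a trial rhythm that holds the slope down. Our reflectance also tracks blood, so I tentatively predict a rise, which we could misread as the mice disengaging. Strongly driven barrel cortex might be an exception.

I'll record that prediction and test it by calculating exponents before and after splicing. To learn about behaviour, I need equally processed series: sampling epochs in order, reward epochs in order, and shuffled rest, all in ten-second pieces with the same total length. I'll fit a common range of small scales that is straight for each, then compare the three within barrel, motor and visual cortex separately.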